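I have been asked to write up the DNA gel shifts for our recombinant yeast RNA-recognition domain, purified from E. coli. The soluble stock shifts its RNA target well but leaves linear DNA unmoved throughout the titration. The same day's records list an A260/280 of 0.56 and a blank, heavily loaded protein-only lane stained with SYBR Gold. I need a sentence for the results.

I should report no detectable DNA binding under these conditions. I would hesitate if the stock carried bacterial RNA, which can survive even denaturing purification and hide a protein's ability to bind DNA. Then I would compare RNase-treated and mock-treated aliquots before writing anything. But 0.56 is the ratio expected of clean protein, and the blank lane agrees, so there is no appreciable RNA to remove. The RNA shift also shows that the domain is active. I will give the probe, buffer and highest protein concentration, and let the negative result stand.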